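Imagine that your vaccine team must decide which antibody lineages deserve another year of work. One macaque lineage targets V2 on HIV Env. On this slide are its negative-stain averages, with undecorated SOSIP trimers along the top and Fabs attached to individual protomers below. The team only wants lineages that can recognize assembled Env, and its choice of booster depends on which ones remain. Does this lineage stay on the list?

You can't decide from this slide. Call it a trimer breaker, and you may discard a lineage that binds assembled Env perfectly well in another conformation. Picture the three protomers turning outward, still joined, with V1V2 still over V3. We call that occluded-open, and it uncovers V2 surfaces that the neighbors normally block.

So ask whether neutralization improves when the N156 glycan is missing. That sugar helps hold the apex together. If the answer is yes, make a soluble N156Q trimer, leaving N160 and the other stabilization alone. You may go from no bound trimers to clear classes of them.

Be careful with the protein, though. Some N156 mutants are poorly recognized by PGT145 and produce more non-native particles. Measure that binding before purifying on PGT145, and see intact trimers in the microscope before the Fab goes in.

Then image mutant and parent with Fab. Intact complexes keep the lineage eligible, although they don't show that it recognizes closed Env. This rests on very few antibodies, and strain may matter, so try another background before accepting a negative.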